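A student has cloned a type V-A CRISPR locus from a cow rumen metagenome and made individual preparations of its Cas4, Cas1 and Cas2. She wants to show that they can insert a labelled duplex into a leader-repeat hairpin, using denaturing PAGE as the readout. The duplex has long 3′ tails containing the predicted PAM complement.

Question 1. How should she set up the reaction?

Answer. She should give the duplex to Cas4 alone first, starting with about 5 µM enzyme and 10 nM DNA for 30 minutes at 18 °C, in buffer containing magnesium and DTT. Only then should she add 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin for 30 minutes at 30 °C. A titration and time course will show when shortened DNA persists without being destroyed.

Question 2. Why not combine all three proteins at the start?

Answer. Separately purified type V-A Cas1 can silence Cas4, leaving tails too long to integrate. A blank gel could then make a functional locus look inactive. Co-expressing and co-purifying the three proteins is the alternative.

Question 3. How can she tell whether her locus behaves this way?

Answer. Support comes from qualitative work on a single system, so she should run both orders beside a no-Cas4 reaction. Cleavage that disappears when Cas1 is present indicates inhibition. Pre-trimmed DNA checks the integrase, and a catalytically dead Cas4 checks for stray nucleases.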